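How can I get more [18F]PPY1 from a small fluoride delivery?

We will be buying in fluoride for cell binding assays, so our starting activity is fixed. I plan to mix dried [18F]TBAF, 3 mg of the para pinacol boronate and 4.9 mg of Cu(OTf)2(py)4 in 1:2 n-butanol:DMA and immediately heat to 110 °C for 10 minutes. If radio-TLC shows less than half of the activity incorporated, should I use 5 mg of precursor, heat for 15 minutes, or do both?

Change how you load the vial. **Stir the fluoride and copper on their own for 5 minutes at room temperature, and add the boronate afterward.** For this precursor at 3 mg (7 µmol), you get about double the conversion. Moving to 5 mg without that stir gives a smaller improvement, and heating for 15 minutes contributes little.

In practice, dry your delivery with 0.75 µmol of tetrabutylammonium bicarbonate and pick it up in 200 µL of n-butanol. Add the 4.9 mg of copper complex in 100 µL of DMA and start the stirrer and timer. When the 5 minutes are up, add your 3 mg of boronate in 300 µL of DMA. Stir at 110 °C for 10 minutes, cool, and finish with 1 mL of water. Expect around four fifths of the activity in the product spot.

With limited activity you may dislike waiting, but fluorine-18 has a half-life of about 110 minutes, so the delay costs only about 3%. Stay at 3 mg and spend the 5 minutes.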